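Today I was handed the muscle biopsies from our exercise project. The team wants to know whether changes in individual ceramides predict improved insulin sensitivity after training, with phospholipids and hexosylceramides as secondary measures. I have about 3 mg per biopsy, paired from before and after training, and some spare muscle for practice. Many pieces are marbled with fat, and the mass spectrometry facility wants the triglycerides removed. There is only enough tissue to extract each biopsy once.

Ceramides follow cholesterol in a hexane/methanol partition, so even a little water sends much of the class into the discarded layer. I would have reached for 95% methanol, but that leaves less than half the signal I would get with anhydrous methanol. Weak peaks would make my before-and-after differences noisy and blur any relationship with insulin sensitivity. Nor can I count on shorter ceramides escaping, as there is no evident chain-length trend.

Anhydrous methanol lets fat through, so 2% water is my starting point. It should cost about a quarter of the ceramide signal, remove most triglycerides and cholesteryl esters, and keep my secondary classes. I must measure that water carefully and use one batch throughout.

Before extracting, I will add class-matched standards, including deuterated ceramide. They will correct the amounts, although they cannot rescue sensitivity. Each dried extract gets 2 mL of hexane and 1 mL of the methanol phase, three 30-second vortexes and a five-minute spin. I will keep the upper hexane aside, dry the bottom layer under nitrogen at 30°C, and reconstitute it at a higher concentration than crude extract would allow.

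My expectations rest on mouse pancreas, so the spare muscle goes first. I will partition pooled extract in triplicate with 0%, 2% and 5% water and measure both layers. After correcting for dilution and response, each class's methanol share is f = M/(M + H), with M in methanol and H in hexane. I want the lowest water content that clears enough fat, and standards that partition like the endogenous lipids.

If recovery is poor, I can back-extract the hexane with fresh methanol phase. Theory gives 1 − (1 − f)^n for n equal extractions, though I must recheck fat carryover. Another hexane wash would probably worsen the loss. Only then will I process the biopsies and regress insulin sensitivity changes on corrected ceramide changes.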